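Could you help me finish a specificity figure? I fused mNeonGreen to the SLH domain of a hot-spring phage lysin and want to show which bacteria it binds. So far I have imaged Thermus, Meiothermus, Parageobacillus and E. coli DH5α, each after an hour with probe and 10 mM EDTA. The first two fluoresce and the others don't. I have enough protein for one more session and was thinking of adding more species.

Spend that session on the same four, staining each culture both with and without EDTA. Your two dark species are still undecided, because EDTA damages S-layers and releases lipopolysaccharide, where their ligands might reside. Keep DH5α in, however unlikely it seems. Score intact cells against tag-only and host-validated nonbinding mutant controls, and show the paired images. Base the native range on the untreated column, including anything that goes dark with EDTA. Nobody knows how common that is, so reserve "no detectable binding" for strains that are blank in both columns.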